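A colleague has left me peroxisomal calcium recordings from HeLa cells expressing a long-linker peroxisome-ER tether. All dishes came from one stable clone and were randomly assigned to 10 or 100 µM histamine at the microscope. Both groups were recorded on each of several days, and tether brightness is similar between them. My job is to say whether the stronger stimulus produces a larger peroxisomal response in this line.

I should compare the doses directly, pairing them by day. I will average peak minus baseline for each dose and day, then report the paired difference with its confidence interval, alongside baselines and peaks.

Localization matching and ACBD5 depletion would matter if I were comparing linkers, which can differ in targeting, peroxisome placement and ability to replace native contacts. But these dishes share one clone and one tether, so both groups start with the same contacts. Only the assigned stimulus differs, and the existing recordings answer the question.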